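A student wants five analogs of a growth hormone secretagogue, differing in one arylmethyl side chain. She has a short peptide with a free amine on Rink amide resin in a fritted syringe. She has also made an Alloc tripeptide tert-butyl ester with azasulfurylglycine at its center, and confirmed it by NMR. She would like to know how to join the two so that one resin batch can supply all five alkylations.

Protect the sulfonyl-bound hydrazide nitrogen with Fmoc before converting the ester to an acid and activating it. The route follows from the fates open to an unprotected fragment.

Once activated, it may couple whole, cyclize to a sulfahydantoin that drains away, or split and donate only its N-terminal residue. Splitting can account for most of the resin-bound product. Since fragments substituted on that nitrogen couple well, the site should be occupied during activation.

Five analogs from one batch require the site to be freed afterward. Allyl and phenylsulfonylethyl resist removal, which points to Fmoc. Introduce it with 1.2 equivalents of Fmoc-OSu and 1.4 equivalents of sodium carbonate in aqueous dioxane, stirring for an hour at 0 °C and another 18 at room temperature.

Fmoc tolerates TFA, so ester cleavage and diisopropylcarbodiimide/HOBt coupling come next. Acetic anhydride could attack the exposed nitrogen, so capping precedes piperidine. Alloc survives, keeping the N-terminus covered during alkylation.

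The mechanism remains unconfirmed and proportions may differ between peptides, so she should establish by LC-MS that all three residues arrived.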